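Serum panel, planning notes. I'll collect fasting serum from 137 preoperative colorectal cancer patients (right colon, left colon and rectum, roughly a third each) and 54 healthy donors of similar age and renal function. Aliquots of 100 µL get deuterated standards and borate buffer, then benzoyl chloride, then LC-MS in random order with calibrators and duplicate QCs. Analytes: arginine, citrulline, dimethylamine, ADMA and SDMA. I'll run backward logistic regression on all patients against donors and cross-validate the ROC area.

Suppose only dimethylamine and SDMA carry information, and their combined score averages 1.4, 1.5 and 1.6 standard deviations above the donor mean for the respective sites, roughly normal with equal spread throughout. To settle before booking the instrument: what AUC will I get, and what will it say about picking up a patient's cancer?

I'll start with what the handling does to these analytes. Borate makes dimethylamine reactive but also volatile, and benzoyl chloride will derivatise any dimethylamine in the solvents too. Adding deuterated standards first corrects for losses, while capped tubes and a reagent blank cover the rest. With random run order, neither effect should create a patient-donor difference.

Could pooling hide a poorly detected site? For normal scores with equal spread, the AUC is the normal cumulative probability of the separation divided by the square root of two. Separations of 1.4, 1.5 and 1.6 give 0.84, 0.86 and 0.87. A site would need to fall to about 0.75 standard deviations to reach 0.70, so these differences are too small to make pooling misleading.

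I expect an AUC of about 0.86, perhaps slightly lower with variable selection repeated inside each cross-validation fold, and with a rough 95% margin of 0.06. A random patient will outscore a random healthy donor about 86% of the time, much the same at every site. At 90% specificity I would pick up about 59% of cancers, ranging from 55% to 62% by site. That is moderate discrimination from healthy people, with screening performance still to be established, and I can book the instrument on that basis.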